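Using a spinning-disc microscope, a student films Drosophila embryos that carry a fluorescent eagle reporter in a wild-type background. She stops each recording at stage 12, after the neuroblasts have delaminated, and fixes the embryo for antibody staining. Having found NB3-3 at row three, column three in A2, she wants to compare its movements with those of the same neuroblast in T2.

**How many Eagle-positive neuroblasts should she expect per side?**

She should expect five in T2 and four in A2, counting the abdominal NB6-4 glioblast.

**Can she track the cell at the same grid position in T2?**

No. That position holds the additional thoracic neuroblast, provisionally called NB3-4. Both cells express eagle, so the reporter cannot distinguish them.

**How should she choose the track?**

She should stain for Msh and match the fixed cells to her last frame. NB3-4 is Msh-positive, and NB3-3 is the Msh-negative, reporter-positive neuroblast immediately lateral to it.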